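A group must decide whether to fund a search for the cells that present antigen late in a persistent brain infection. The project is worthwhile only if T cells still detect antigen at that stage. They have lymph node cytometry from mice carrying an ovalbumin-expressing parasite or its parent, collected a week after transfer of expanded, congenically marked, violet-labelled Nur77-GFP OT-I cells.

Dye loss accumulates with division, whereas day-seven GFP in expanded cells can be indistinguishable with and without antigen. Flat GFP therefore cannot justify cancellation.

After n divisions, a cell retains about 1/2ⁿ of its dye, eventually matching unlabelled host cells. Extensive division is thus captured by F = 100 × fully diluted donors / all congenically gated donors.

Culture and inflammation contribute in both infections, so antigen's contribution is mean F(ovalbumin) − mean F(parental), calculated per node type. Distant nodes cannot supply that baseline, because they may be equally positive. Proceed if the difference is reproducibly above zero.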